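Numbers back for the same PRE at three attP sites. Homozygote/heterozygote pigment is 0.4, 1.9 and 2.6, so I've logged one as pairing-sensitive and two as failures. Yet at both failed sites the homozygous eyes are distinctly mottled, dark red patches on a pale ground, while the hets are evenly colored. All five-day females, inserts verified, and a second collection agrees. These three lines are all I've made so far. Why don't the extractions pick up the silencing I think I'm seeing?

The extractions may well be picking it up, but you can't tell without the ratio each site gives without the PRE. It needn't be two. Depending on the site, mini-white alone can give far more than double the pigment in homozygotes, either because pairing boosts expression or because pigment isn't linear with dose. Extraction also averages the dark patches with the pale ground, so 1.9 or 2.6 can conceal substantial silencing. A ratio below one is good evidence of pairing-sensitive silencing, but a higher one doesn't exclude it. I'd relog those two as "variegated when homozygous, controls pending."

The other serious possibility is that those landing sites make mini-white variegate on their own.

One control settles both questions. Put the same vector without the PRE into all three sites, and compare hets and homozygotes raised alongside your PRE lines. Ask around first, as someone may have suitable lines. At each site, divide the control's homozygote/heterozygote ratio by the PRE line's. A score near one means little or no pairing-sensitive silencing, and a score clearly above one indicates it. Your 1.9 would score about one if the control doubles, but about three if it rises sixfold. Report all four pigment values with each score. Evenly colored control homozygotes would implicate your PRE in the mottling, whereas similar mottling would mean you should use another site.

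While those are being made, photograph 20 to 30 flies per genotype under fixed lighting and score the pale fraction of each eye blind. The quickest clue is whether the homozygous ground color is paler than the het eye, since that would mean two copies are locally making less pigment than one. You can also start crossing in a Pc or E(z) mutation, keeping the insert homozygous, to see whether the pale areas fill in.

To separate pairing from copy number, intercross the two mottled lines. The offspring carry two unpaired copies, so even eyes would support a need for pairing.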